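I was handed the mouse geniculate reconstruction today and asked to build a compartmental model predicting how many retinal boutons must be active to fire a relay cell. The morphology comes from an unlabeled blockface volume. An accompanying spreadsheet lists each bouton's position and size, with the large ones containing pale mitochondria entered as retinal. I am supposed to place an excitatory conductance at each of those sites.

I could end up modeling inhibition as excitation. Interneuron dendritic terminals (F2 boutons) can be equally large and pale, so the spreadsheet's assignments are only putative. Before placing conductances, I'll inspect every pale or ambiguous bouton, whatever its size, and trace its parent. Any that both makes and receives synapses, or arises from a dendrite with presynaptic sites, becomes inhibitory. I'll run the model with unresolved candidates counted as retinal and then excluded. Labs disagree about this resemblance, so I'll also score known interneuron terminals blind in our images.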